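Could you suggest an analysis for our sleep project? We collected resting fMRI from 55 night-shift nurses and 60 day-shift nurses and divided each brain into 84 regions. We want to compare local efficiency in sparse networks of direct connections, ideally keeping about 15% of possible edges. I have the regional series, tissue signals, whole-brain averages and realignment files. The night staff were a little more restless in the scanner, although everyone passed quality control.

The natural first move is to give graphical lasso the whole-brain average as an 85th series and trust the conditioning to remove it. Expect that to leave motion effects where they were. Your 15% target lies within the roughly 5–25% band where this estimator is vulnerable, and only denser graphs largely escape.

Begin by regressing out drift, white matter, cerebrospinal fluid and 24 motion terms: six realignment parameters, their preceding values, and both sets squared.

Then take the decisive step. Regress each regional series on the whole-brain average, with an intercept, and fit graphical lasso to the 84 residuals. Keep a parallel analysis without this step, as it can distort the contrast between shifts.

Tune each nurse's penalty to matched densities from about 2% to 50%. At each density, correlate local efficiency with mean framewise displacement and compare pipelines using a paired bootstrap over nurses. This benefit has had little replication for graphical lasso.

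Finally, fit efficiency ~ shift + mean displacement + mean connectivity, the last being each nurse's average pairwise correlation. Because restlessness tracks shift, adjustment may also remove some real effect.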